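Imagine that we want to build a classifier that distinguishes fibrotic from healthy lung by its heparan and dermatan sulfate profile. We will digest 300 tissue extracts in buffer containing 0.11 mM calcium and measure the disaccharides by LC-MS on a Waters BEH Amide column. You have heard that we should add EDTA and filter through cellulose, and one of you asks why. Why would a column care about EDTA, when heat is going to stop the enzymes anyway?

The effect is clearer than its cause. With calcium-containing digests, this column loses separation relatively quickly when EDTA is left out, and it keeps separating when EDTA is in. We have that from day-to-day running of the assay, rather than from an experiment designed to compare the two.

Why it happens is unsettled. Perhaps free calcium harms the column, and EDTA ties it up. Or perhaps EDTA strips or masks metals in the column and instrument that grab our negatively charged disaccharides. Notice that taking calcium out of the buffer helps only in the first case, while adding EDTA works in both. And filtering will not remove free calcium, which is far too small for the membrane to hold.

The reason for cellulose is simpler. Plates made with polyethersulfone or polypropylene leach large quantities of PEG-like polymers into water/acetonitrile. You see them as clusters of peaks 44 Da apart, and PEG can suppress electrospray. A cutoff specification tells you nothing about that.

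Now think about our classifier. Its inputs are peak areas. If neighboring isomers merge as the run goes on, those inputs start to reflect injection order, and the model may learn the condition of the column along with the condition of the lung.

So here is what we do. When digestion is complete, we add EDTA to a final 2.5 mM. We heat at 95 °C for ten minutes and centrifuge at 3364 × g for five. We load the supernatant onto a 30 kDa cellulose plate, Millipore MSUN03010, and spin the same way again, which largely avoids the polymers and recovers almost all the internal standard. Then we mix the filtrate one to one with acetonitrile in glass and inject. We give all 300 extracts that preparation, training and test sets alike.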